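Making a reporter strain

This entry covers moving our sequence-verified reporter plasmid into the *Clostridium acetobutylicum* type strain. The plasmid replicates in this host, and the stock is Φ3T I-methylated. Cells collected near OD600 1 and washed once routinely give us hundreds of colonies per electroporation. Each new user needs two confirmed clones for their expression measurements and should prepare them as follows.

1. Grow the culture anaerobically in 2×YTG at 37°C and harvest near OD600 1, as usual. This density can limit yield for libraries or non-replicating vectors, which call for harvesting five times more culture at OD600 0.2–0.25 and washing twice. Here the plasmid replicates and two clones suffice, so extra yield adds nothing.
2. Wash once in ice-cold anaerobic sucrose-phosphate buffer and resuspend in the same buffer. This removes medium salts that cause arcing.
3. Add the methylated stock and pulse in a chilled cuvette at the usual settings. Methylation protects the DNA from the host's restriction enzyme.
4. Recover in warm 2×YTG for one to three hours, so that resistance is expressed before selection.
5. Plate on selective medium beside a control without DNA, which reveals background growth.
6. Restreak several colonies and keep two that test positive for the plasmid by PCR.

If a later project demands high yield, compare both harvest densities yourself before switching, because early harvest has had mixed results across laboratories.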